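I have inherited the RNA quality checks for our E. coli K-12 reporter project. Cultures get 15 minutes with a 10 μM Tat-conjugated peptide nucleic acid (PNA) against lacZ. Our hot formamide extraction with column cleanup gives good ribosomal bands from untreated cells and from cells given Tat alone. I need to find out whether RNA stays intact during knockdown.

Those controls cannot validate my extraction. In Salmonella, intact Tat-PNA can markedly shift 23S and 16S bands after hot formamide lysis, despite column cleanup, while free Tat leaves them in place. Whether E. coli does this is uncertain, so I will check. I will split untreated, targeting and scrambled conjugate cultures between formamide and lysozyme lysis (0.5 mg/mL in TE, pH 8.0, five minutes, room temperature), use identical columns, and compare equal loads on a denaturing gel. If both conjugates shift bands only with formamide, I will blame extraction and adopt lysozyme.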